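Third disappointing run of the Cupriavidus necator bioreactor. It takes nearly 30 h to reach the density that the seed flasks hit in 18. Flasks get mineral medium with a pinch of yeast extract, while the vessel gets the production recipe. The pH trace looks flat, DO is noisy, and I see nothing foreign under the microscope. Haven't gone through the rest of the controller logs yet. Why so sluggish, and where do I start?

My best bet is the yeast extract, assuming your production recipe lacks it. C. necator doesn't require it, but ready-made amino acids and vitamins can shorten lag and speed growth.

Start by splitting one seed into flasks of seed medium, medium drawn from the vessel, and vessel medium plus yeast extract at your seed concentration. Match the starting ODs and read the results this way:

- If yeast extract closes the gap, add 0.5 to 1 g/L to the vessel. If production must stay defined, adapt the seed through two passages without it and inoculate at 5 to 10% while exponential.
- If vessel medium stays slow either way, suspect precipitated trace metals or inhibitory substrate or ammonium levels. Add magnesium and trace elements after autoclaving, and feed concentrated nutrients gradually.
- If all the flasks grow well, look at the reactor, starting with oxygen. Noisy DO is often just bubbles on the probe, but recalibrate and hold it above 30%.

While those run, check the logs for temperature near 30°C, maxed-out agitation and base addition. Flat pH is normal under control, but verify it with an offline sample. Also plot log OD from your three runs: a late start with a normal slope suggests adaptation or a small inoculum, while a slope that flattens as DO falls suggests oxygen limitation.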